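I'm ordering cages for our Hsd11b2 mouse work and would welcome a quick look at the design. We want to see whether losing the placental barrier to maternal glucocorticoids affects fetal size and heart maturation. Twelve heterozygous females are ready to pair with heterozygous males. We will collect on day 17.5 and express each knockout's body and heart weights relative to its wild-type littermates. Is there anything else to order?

Order cages for wild-type × wild-type pairs too. Your dams also carry the mutation, so their wild-type fetuses might be affected, and dividing by those weights would hide a litter-wide change.

Use colony mates of matching age and parity, and mate and collect both crosses together. Analyze actual weights, comparing knockouts with wild-type littermates, then those littermates with the separately bred wild types. Add the differences to get the full effect, treating each pregnancy as one replicate between crosses. Evidence across genes is thin, so let that second comparison show whether littermates are adequate here.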